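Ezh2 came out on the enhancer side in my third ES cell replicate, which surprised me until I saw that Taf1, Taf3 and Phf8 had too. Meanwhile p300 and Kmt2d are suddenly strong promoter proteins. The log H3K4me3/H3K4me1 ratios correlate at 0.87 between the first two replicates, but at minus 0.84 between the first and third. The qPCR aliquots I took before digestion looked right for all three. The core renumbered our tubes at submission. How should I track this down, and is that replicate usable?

The H3K4me3 and H3K4me1 labels in replicate three have almost certainly been swapped, and it should be usable once you confirm that. A failed IP would push the correlation towards zero, whereas minus 0.84 is a good replicate upside down. Your qPCR puts the mix-up after you took the aliquots, so the renumbering is the main suspect.

1. Check your own analysis first, because it takes minutes. Look at the assignment of raw files to samples, and make sure that replicate's ratio wasn't calculated the other way round.

2. Ask the core for its renumbering key, injection queue and vial positions. Match these to your submission sheet and any surviving tubes. Clean paperwork would still leave a physical swap during digestion or cleanup.

3. Identify the samples from the bait itself. Search the raw files for H3K4 mono- and trimethylation and compare with the first two replicates. The K4 peptide is short and often lost in an ordinary tryptic digest, so its absence tells you nothing. Acetylated H3 peptides and H2A.Z, usually higher with H3K4me3, offer supporting evidence.

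4. If you kept any digest in your original tubes, have it rerun under fresh labels. Reinjecting from the core's vials only tests for an injection or file-naming error.

If the records or bait peptides confirm the swap, correct the sample sheet, leave the raw filenames alone, document the change and rerun the analysis. The correlation will become about plus 0.84, but that follows automatically from flipping the ratio, so it isn't further proof. Check the other samples in that submission too.

If nothing independent turns up, use the first two replicates for now and repeat the third for publication, since relabelling purely on agreement makes your reproducibility claim circular. Ezh2 will flip with the rest, but don't rely on its call or use it to identify the tubes. In ES cells it spreads around repressed promoters with similarly low levels of both marks, so it tends towards a near tie and can lean to H3K4me1 even in correctly labelled samples.

Next time, hold back a tenth of each digest and photograph the tubes beside the submission sheet.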